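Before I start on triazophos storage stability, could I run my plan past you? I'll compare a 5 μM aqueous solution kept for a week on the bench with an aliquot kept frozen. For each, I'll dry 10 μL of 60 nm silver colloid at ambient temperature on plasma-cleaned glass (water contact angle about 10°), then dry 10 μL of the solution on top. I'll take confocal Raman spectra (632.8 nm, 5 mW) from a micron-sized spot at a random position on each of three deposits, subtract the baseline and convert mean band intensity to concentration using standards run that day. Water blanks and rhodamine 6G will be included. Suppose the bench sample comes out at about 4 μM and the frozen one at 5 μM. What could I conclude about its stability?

Let's draw what the laser sees. A 10 μL drop at a 10° contact angle spreads to roughly 8 mm across. Its edge pins, and evaporation carries silver outward, leaving a dense rim and a sparser, patchy interior. Good wetting does not prevent this. We then add a second drop, which can move the silver again and leaves its own uneven pattern of triazophos. From about 50 mm² of deposit, we sample roughly one square micron. Most of that signal comes from a few junctions between particles, so it depends heavily on which aggregates happen to lie in the focus.

Now we put sizes side by side. We want to resolve a 20% difference. Single spots on dried colloid commonly vary by many tens of percent, and by severalfold between rim and interior. Even taking a hopeful, rough figure of 50% scatter, three spots give about 30% uncertainty on each mean and 40% on their difference, twice the effect we are interpreting.

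Would calibration cancel it? It handles shared factors such as laser power and colloid batch, but every standard has its own deposit and its own hot spots, so the curve adds uncertainty. Separate rhodamine 6G deposits show that the silver enhances, and water blanks reveal contamination, but neither measures the enhancement at our sample spot.

So we could conclude that triazophos-like signal remains after a week, but we could not claim either 20% degradation or stability. Identical solutions could easily read 4 and 5 μM this way. I would compare the aliquots by HPLC-UV or LC-MS, which also separates the parent from its breakdown products. If we keep Raman, we need large maps across several deposits, an internal standard in the same drop, ideally isotopically labelled triazophos, and proof that known 4 and 5 μM solutions can be distinguished.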